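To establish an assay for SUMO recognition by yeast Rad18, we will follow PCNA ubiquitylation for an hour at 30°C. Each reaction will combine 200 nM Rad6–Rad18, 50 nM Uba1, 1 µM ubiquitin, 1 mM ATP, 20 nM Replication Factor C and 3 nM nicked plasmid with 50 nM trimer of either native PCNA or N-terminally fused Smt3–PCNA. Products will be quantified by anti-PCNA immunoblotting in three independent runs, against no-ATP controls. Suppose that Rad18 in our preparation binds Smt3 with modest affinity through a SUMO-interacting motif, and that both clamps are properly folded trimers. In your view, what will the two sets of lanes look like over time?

An anti-PCNA blot reports the size of PCNA-containing species, so it shows that ubiquitin has been added without identifying the lysine or the route. The fusion could in principle accept ubiquitin on Smt3, or be modified without Rad18 or loading, and the no-ATP control would not distinguish these possibilities because it disables both ubiquitin activation and clamp loading. To mislead, however, such a route would have to rival the normal reaction. Rad6 alone has little activity towards PCNA, and yeast Rad18 strongly favours Lys164 on DNA-loaded clamps. A modest Smt3 contact should mainly increase Rad18 occupancy on a clamp that still presents that site. Side products are therefore likely to be minor, which a K164R fusion and reactions lacking Rad18 or Replication Factor C could confirm.

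A real difference could be hidden if both reactions finished immediately or were limited entirely by loading. Ubiquitin is in excess over the 150 nM PCNA subunits, and 20 nM loader can act repeatedly, with each plasmid holding several clamps. At 200 nM, a weakly binding ligase is unlikely to saturate native PCNA, leaving room for an extra contact to help. If Smt3 contributed nothing, the fraction modified would rise at about the same rate for both clamps.

The expected result is that both sets of lanes accumulate a monoubiquitylated band, with the Smt3–PCNA product appearing earlier and building up faster. Native PCNA should run near 30 kDa and the fusion roughly 12 to 20 kDa higher, each with its product about 8 to 10 kDa above the starting band. Higher conjugates should be faint, and no-ATP lanes should show only the starting band. The difference is best measured as the fraction modified within each lane at early times, since the gap may narrow towards the end of the hour.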